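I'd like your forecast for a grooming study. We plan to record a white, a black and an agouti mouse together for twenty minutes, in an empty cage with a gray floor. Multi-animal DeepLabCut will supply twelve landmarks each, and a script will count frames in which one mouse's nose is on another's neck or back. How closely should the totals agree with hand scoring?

The event you are counting exists only while bodies overlap. That is when trackers that build individuals out of loose detections tend to leave points out, probably because ownership of each point becomes unclear.

Your script needs both the groomer's nose and the recipient's neck or back. Lose either and the frame goes uncounted, so expect totals below hand scoring, with some grooming credited to the wrong mouse. A larger training set is unlikely to close the gap.

Since your three look different and cannot hide, you can probably recover more correct points with a single-animal project. Use `multianimal=False` with 36 parts, named `white_nose`, `black_nose` and so on, and label plenty of grooming. Test both modes on held-out grooming clips, dividing correct points by all hand-labeled points. Count misplaced points too, since these can increase and create false contacts.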